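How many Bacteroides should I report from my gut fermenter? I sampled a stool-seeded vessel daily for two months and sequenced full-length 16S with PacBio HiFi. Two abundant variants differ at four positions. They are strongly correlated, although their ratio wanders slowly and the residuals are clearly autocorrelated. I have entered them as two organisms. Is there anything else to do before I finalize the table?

Yes, look for both sequences in whole genomes. A full-length amplicon still represents a single gene copy, with no record of its cell. If coexisting strains carry both variants in different proportions, strain turnover gives just this kind of wandering. A constant ratio would not settle things either, since separate organisms can move in lockstep.

Classify the two with a curated reference, then run BLAST against genomes of the assigned species and close relatives, preferably complete ones. Databases with one 16S per species will hide what you need. Keep each variant's best full-length match in every genome.

If one genome has exact matches at separate loci, merge them and note that several strains may contribute. Compare your read ratio with its copy ratio, and check for days when either variant is abundant alone.

If each fits a different taxon and misses the other by well over its internal copy divergence, keep two. With only four differences, that is unlikely.

Otherwise, report both counts, because drafts often collapse rRNA copies and your strain may be unsequenced. This approach has no established error rate, so sequence isolates from the vessel if the answer is critical.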